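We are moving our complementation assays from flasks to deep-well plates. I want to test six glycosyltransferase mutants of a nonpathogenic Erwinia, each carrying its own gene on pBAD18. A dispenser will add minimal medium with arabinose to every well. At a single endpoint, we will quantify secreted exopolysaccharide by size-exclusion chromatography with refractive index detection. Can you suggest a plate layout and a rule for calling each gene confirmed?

Have the dispenser fill half the wells with arabinose-free medium, and let those wells confirm a gene too. A correct gene can fail under induction: EAMY_2231 of Erwinia amylovora restores secreted polysaccharide from uninduced pBAD18, while arabinose leaves output near that of the mutant. The difference lies in how much polymer the culture contains, so changing the detector will not remove it. The effect is established only for that gene, which means each of your six needs its own test.

1. Make two batches of medium, one without arabinose and one with 0.2% (w/v). Keep glucose out of both, because it shuts down the promoter.

2. In each half of the plate, place every complemented mutant, its matching empty-vector mutant, and the wild type with empty vector. Use independent colonies as replicates. Only the empty-vector mutants count as negative controls.

3. Inoculate at matched densities and read density again at harvest. Divide each polymer peak area by that final reading.

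4. Compare each construct with its controls in the same medium. Do not let the software subtract uninduced wells as background, since that could subtract the rescue itself.

5. For any construct that performs poorly with arabinose, run a second plate containing wild type with that gene or empty vector in both media. Record growth curves and normalized peak areas. If the induced gene lowers either against induced vector, mark its induced failure as unable to exclude the gene. This plate reveals damage from induction but does not establish a mechanism.

6. Carry both media into any additional phenotype screens, because uninduced expression leaves some traits unrescued.

Send genes that rescue in neither medium for another attempt with intermediate arabinose doses or their native promoters. Call a gene confirmed when it rescues reproducibly in either medium, and use that medium for its subsequent polymer measurements.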